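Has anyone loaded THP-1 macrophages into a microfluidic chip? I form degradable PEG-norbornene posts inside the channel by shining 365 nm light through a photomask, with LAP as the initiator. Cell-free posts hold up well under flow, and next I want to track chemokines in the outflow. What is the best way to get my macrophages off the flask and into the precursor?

Load them while they are still suspension monocytes. Pattern the posts, perfuse medium containing 200 nM PMA for 72 hours, and flush thoroughly before sampling. Your chip uses the same radical chemistry as a bulk gel, where flask-differentiated macrophages can show poor survival despite exposures that spare monocytes. Gentler lifting might not solve that, because the radicals themselves may be responsible. Reports from different labs conflict, and your device needs its own validation, so run live/dead stains on spare chips loaded each way and confirm CD11b and CD68 expression.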